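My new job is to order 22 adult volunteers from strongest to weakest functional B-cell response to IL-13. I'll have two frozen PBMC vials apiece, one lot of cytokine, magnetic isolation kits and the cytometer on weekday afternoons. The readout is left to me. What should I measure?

Function comes at the end of a chain, and anything I sample earlier can look healthy despite a broken link beyond it. I'm reminded of faecal transfers in mice, where total bacterial load recovers before the donor community is actually established.

A quick pSTAT6 stain could give me that kind of false comfort, lifting weak volunteers up my list. Some people express more of a truncated IL-13Rα1, which still yields pSTAT6 but holds back the later response.

So I'll measure CD23 after 24 hours, with and without 20 ng/mL IL-13. The score will be percent positive among live CD19 cells, treated minus untreated. A separate 30-minute pSTAT6 tube will serve only for interpretation, and second vials will go to rechecking both ends of the ranking.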